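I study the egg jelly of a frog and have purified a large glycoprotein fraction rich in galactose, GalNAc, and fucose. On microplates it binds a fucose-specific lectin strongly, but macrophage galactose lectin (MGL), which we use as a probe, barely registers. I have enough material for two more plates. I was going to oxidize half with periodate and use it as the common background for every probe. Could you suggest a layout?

Use wells without glycoprotein and an Fc-only probe for background. Your oxidized fraction could bind some probes better than the original does. Terminal fucose has the vicinal diols that periodate cleaves, so expect that signal to drop. Galactose and GalNAc substituted at position 3 resist cleavage and might become accessible, so MGL could go up. Such increases occur with galactose-containing hemocyanins, where PNGase F makes little difference to MGL, but the explanation is tentative and egg jelly may behave differently.

On plate one, put native, mock-treated, and PNGase F-treated material beside low, medium, and high periodate doses. Include an enzyme-free digestion control. Probe each with both lectins and a labeled galactose-binding plant lectin, comparing every treatment with its own control. Egg jelly is rich in O-glycans, which the enzyme will leave behind.

Save plate two for any increase. Test that preparation after aldehyde reduction, with and without EDTA or competing GalNAc. Add another Fc-tagged receptor and an oxidized nonbinding glycoprotein. A selective gain that both inhibitors suppress points to surviving sugars, so report the treatments as partial.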